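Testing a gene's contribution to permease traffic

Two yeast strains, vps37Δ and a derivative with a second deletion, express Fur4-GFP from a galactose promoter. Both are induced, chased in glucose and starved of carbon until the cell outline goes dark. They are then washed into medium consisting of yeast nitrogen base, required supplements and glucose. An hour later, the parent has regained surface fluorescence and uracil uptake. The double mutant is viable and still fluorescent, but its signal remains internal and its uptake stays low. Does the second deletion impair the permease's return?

Yes, that is the reasonable reading. A failure to return would be uninformative if the recovery medium contained cycloheximide, which prevents detectable Fur4 recycling even in vps37Δ cells. This medium contains only nutrients. Synthesis was limited by glucose repression, and the parent's recovery shows that the conditions permit recycling.

Compare the strains in the ordinary way. Calculate 100 × uptake / pre-starvation uptake for each, present the values beside the images, and report impaired return in the double mutant. Confirm the gene's involvement by complementation.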